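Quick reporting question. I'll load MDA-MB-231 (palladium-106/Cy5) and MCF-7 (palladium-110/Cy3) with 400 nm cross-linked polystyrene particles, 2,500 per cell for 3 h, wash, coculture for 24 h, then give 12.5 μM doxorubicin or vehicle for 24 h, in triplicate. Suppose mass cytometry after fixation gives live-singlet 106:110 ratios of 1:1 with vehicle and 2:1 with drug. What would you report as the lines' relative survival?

I'd report that MDA-MB-231 survived about twice as well as MCF-7 after 24 h in 12.5 μM doxorubicin. That's the treated ratio of 2 divided by the vehicle ratio of 1, calculated for each replicate and given with its spread.

Could particles swapping between the lines have produced that? They'd have to move in bulk for a cell to be assigned to the wrong line. Once internalised, 400 nm cross-linked particles mostly stay put and are passed to daughter cells, and you've washed off the free ones. Dying cells may release some, but a neighbour picking those up gains a small second signal on top of its own large one. With only a division or two in 48 h, the original barcode should still dominate, so I don't see transfer turning 1:1 into 2:1.

The ratio compares live cell numbers, so it includes growth arrest as well as death and doesn't give either line's absolute survival. My wording would be: "Vehicle-normalised recovery of viable cells was twofold higher for MDA-MB-231 than for MCF-7."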